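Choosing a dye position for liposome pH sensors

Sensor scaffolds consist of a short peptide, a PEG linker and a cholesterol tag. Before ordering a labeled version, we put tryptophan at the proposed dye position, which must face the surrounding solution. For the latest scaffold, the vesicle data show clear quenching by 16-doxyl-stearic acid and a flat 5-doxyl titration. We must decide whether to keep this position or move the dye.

A response to the deep probe with none to the shallow one is unusual for a buried residue. The 16-doxyl group probably loops up to the surface, so reading its nominal depth could make us discard a good position.

1. Measure acrylamide quenching in buffer and on vesicles, using 290 nm excitation. Take Ksv as the slope of unquenched/quenched intensity against concentration. This directly tests the water access that the sensor needs. Include untagged peptide, since modest decreases occur without binding.
2. Scan emission under both conditions, because entry into the core generally brings a blue shift and a brighter signal.
3. Titrate the scaffold into di-8-ANEPPS vesicles and look for a saturating change in the 455/525 nm excitation ratio, read at 670 nm. Scaffold left in solution would otherwise pass as exposed.
4. Keep the position if the scaffold binds, preserves most of its Ksv and emits near 350 nm. Move it if strong protection and spectra both indicate burial.
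5. Check that 5-doxyl entered the vesicles, because the looping explanation is unproven and does not fully account for a flat titration.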